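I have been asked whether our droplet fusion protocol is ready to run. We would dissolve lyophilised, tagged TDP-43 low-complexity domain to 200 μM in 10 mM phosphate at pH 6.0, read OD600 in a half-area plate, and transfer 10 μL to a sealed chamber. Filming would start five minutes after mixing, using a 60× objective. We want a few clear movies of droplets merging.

I notice that everything rests on one generous concentration of something that clings to itself. Such materials can show less of the desired behaviour as they get more crowded, sometimes because they gather into forms that no longer respond. In NMR, a folded protein can appear unfolded because clumping erases the signals from its core, and a weaker solution with mild detergent can bring them back.

My equivalent of those missing signals would be missing mergers. The comparison only tells me where to look, but this domain is known to show no evident fusion at 200 μM in this buffer, and to be about as faintly cloudy as at 20 μM. The reason is unsettled. I could easily decide that we were barely above saturation and add more powder, moving further from what I want.

So the protocol needs changing. More protein can mean smaller, nonfusing droplets and less turbidity, and fusion is best within a narrow, modest range. I'll specify 40 μM, which should give droplets of 2–4 μm, with 20 and 80 μM alongside because the evidence is thin. I'll match final pH, since the powder may carry residual acid, and compare the fraction of contacts that merge at equal ages. If a concentrated sample looks clear or stalled, I'll dilute it with the same buffer and watch for several minutes.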